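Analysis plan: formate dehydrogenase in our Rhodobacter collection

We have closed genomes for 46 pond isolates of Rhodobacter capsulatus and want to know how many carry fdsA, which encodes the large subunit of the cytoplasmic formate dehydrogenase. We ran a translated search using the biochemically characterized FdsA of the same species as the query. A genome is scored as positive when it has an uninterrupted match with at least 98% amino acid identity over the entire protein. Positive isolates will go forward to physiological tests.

We will count carriers directly from the search results.

Formate dehydrogenase counts become unreliable when a search admits distant relatives. At around 30% identity and 70% coverage, it also recovers the complex I subunit Nqo3/NuoG, which has the same fold and iron-sulfur domains but no molybdenum cofactor. Best-match assignment does not reliably separate the two at that distance, so every hit in such a search needs checking for the metal-ligating cysteine or selenocysteine.

Our positives, however, are at least 98% identical along their whole length to a characterized enzyme from the same species. NuoG is far too divergent to meet that criterion, even though these bacteria encode it. The matches are alleles of fdsA, and a separate screen to remove NuoG would have nothing to remove.

Each positive genome will be counted once, and prevalence will be the number of positives divided by 46. We will state the query and threshold alongside the result and describe it as carriage of fdsA. The physiological tests will address whether the isolates actually oxidize formate.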